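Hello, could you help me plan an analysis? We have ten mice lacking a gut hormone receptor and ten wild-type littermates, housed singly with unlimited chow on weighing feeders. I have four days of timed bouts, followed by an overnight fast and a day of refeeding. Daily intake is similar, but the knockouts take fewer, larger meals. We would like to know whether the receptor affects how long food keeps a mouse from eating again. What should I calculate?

Records like yours come from a gut that fills in bursts and drains gradually, with the mouse often returning before it has drained. Each pause thus follows the remains of several meals. If you divide the pause by the latest meal alone, you miss those remains and fold in the time the mouse would have waited anyway. Your knockouts could look less satiated just because their meals are bigger. I suggest this plan.

1. Rebuild each mouse's gut contents, which is the step that matters most. Assume that they drain at k times their square root. Begin at zero after a long pause or the fast, and for each bout compute leftover = max(0, √(last fullness) − k × time since eating stopped/2)². Add the bout's grams to get the new fullness.

2. Use the same k for both genotypes. If you know that x₀ grams clear in time T, take k = 2√x₀/T. Otherwise, pick the value that best predicts wild-type intervals withheld from fitting. Rerun everything at 50% and 150% of it.

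3. Make one row per complete intermeal interval, with the fullness at which it began. Omit the gap imposed by the fast. Analyse refeeding apart from free feeding, and day apart from night, without resetting fullness when the lights change.

4. Fit `interval ~ fullness * genotype + (1 | mouse)`, with random slopes if they can be estimated. Lower slopes in knockouts would mean less delay per gram, whereas lower intercepts would suggest shorter baseline waits. Also compare predicted intervals at a fullness that both genotypes reach.

5. Lay a moving average over each line, and see whether the model predicts intervals better than the simple ratio does. Evidence in mice is only exploratory, so do not skip this.

6. Investigate the larger meals with a logistic regression of whether each bout is the meal's last on fullness. Termination can change while intervals barely do.

Finally, measure emptying if you can, because a knockout that empties faster could appear less sensitive to fullness.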